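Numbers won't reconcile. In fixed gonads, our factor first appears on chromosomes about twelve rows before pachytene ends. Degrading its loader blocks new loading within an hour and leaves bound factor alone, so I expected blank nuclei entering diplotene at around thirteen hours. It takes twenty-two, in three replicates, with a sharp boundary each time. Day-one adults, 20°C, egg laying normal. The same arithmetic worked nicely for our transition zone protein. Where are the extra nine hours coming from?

Most likely from assuming one row per hour. That works near the transition zone, but nuclei slow to roughly 0.6 rows per hour by late pachytene. Twelve rows then takes 20 to 21 hours, and your hour for degradation accounts for the rest. Less likely, the factor loads earlier than you can detect it.

To distinguish these, fix every four hours after degradation and locate the boundary:

1. If it moves promptly but slowly, transit explains the gap, so use your measured 22 hours.
2. If it waits about nine hours, then moves a row per hour, loading probably starts further upstream. Look there with brighter staining or after extracting soluble protein.

For an independent clock, photoconvert a narrow band of Dendra2::H2B nuclei where the factor appears, with the loader intact, and expect about six rows of movement in ten hours. EdU is less useful here because it averages in the faster early stages.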